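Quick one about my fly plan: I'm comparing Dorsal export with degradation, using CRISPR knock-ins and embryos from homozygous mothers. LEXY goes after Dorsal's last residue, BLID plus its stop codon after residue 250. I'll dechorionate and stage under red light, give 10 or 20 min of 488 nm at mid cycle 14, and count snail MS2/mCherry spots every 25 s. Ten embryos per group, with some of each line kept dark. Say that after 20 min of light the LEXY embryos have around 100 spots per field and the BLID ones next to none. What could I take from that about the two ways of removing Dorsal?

The first thing I'd check is what each line makes before any light reaches it. Either tag could impair Dorsal in the dark. LEXY can cause some leaky export, but it leaves the whole protein in place, and around 100 snail spots after illumination would argue against a severe defect. Your dark embryos will show any smaller one.

The BLID design has a much larger problem. Dorsal is nearly 680 residues long, and its Rel homology domain runs to roughly residue 340. Putting BLID and a stop codon after residue 250 cuts into the dimerisation part of that domain and removes the nuclear localisation signal and the C-terminal activation region. That fragment is very unlikely to activate snail. Since the mothers are homozygous, they supply no intact Dorsal, so I'd expect dorsalised embryos with essentially no snail spots, whether illuminated or not. Red-light handling cannot prevent this, and the defect should be obvious in your dark BLID group and in the frames before illumination.

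You therefore couldn't conclude that degradation removes Dorsal more effectively than export, or that snail responds differently to the two. The near-zero BLID count would most likely reflect a nonfunctional allele, with no transcription to switch off. The LEXY result would show that snail transcription is present after 20 minutes of light, but you would need stage-matched dark counts and a measure of nuclear Dorsal to distinguish incomplete export from transcription that no longer needs much Dorsal.

I'd rebuild the line with BLID after Dorsal's last residue, as you have for LEXY. Before comparing them, confirm that both lines give comparable snail domains and spot counts in the dark, and that their embryos gastrulate and hatch. Then measure nuclear Dorsal loss at 10 and 20 minutes, so that you can separate the route of removal from its speed and depth.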